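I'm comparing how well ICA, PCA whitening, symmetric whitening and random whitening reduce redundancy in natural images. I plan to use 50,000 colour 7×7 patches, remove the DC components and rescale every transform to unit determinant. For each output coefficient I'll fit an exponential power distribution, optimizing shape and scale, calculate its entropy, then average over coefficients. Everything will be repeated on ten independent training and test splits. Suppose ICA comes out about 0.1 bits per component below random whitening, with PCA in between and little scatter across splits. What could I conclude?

I first ask what each preparation step does besides its intended job. Removing DC leaves directions with zero variance, so I need to drop those before whitening, leaving 144 dimensions if it is done per colour channel. Rescaling shifts entropies, but unit determinant gives every output the same joint entropy. Differences in summed marginal entropy are therefore differences in redundancy.

The fitting step could add its own bias. A maximum-likelihood exponential power fit overestimates entropy by its divergence from the true distribution, and repeated splits would not reveal that. To erase the gap, however, the misfit would have to be 0.1 bits worse for random whitening than for ICA. These coefficients are unimodal, nearly symmetric and heavy-tailed, which suits the family well. I would roughly expect errors of a hundredth or two of a bit, partly shared between transforms.

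I would conclude that ICA removes the most redundancy of the transforms ranked here, about 0.1 bits per component or 14 bits per patch more than random whitening, with PCA capturing part of that gain. Since whitening transforms differ only by an orthogonal transformation, this is a real but modest reduction in higher-order dependence. It does not imply that ICA's outputs are independent.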